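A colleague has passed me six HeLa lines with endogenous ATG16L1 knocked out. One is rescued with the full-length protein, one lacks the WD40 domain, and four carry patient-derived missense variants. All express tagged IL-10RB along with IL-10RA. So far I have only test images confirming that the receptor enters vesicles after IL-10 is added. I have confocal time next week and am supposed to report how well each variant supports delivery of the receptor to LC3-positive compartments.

My instinct is to add IL-10 and fix, but that would probably leave all six lines near background. What I see is roughly arrival rate multiplied by residence time, and IL-10RB seems to meet LC3 only briefly. The decision that matters most is to pretreat with bafilomycin A1, which reveals the overlap, probably by slowing trafficking and degradation.

I hesitate because bafilomycin blocks V-ATPase-driven LC3 lipidation, which also needs the WD40 domain. Sharing a domain does not mean sharing a drug sensitivity, though. IL-10RB overlap is substantial under the drug and lower without the domain. If I can run only one regimen, it will be bafilomycin followed by ligand.

I will start by checking that LC3B expression is matched, introducing it stably if necessary, since the assay was established with ectopic LC3B. Every line will get 100 nM bafilomycin in complete medium for two hours. I will then surface-label on ice with the drug present, and add warm medium containing bafilomycin and 50 ng/ml IL-10. After 30 minutes, I will fix in 100% methanol at −20°C for five minutes and stain for LC3.

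Those timings are starting guesses, and the evidence in engineered cells is thin. I will therefore try the two controls first and take the shortest exposure that clearly separates them. Because ordinary autophagosomes will pile up too, I want a drug-only sample and a shifted-channel estimate of chance overlap.

My score per cell will be LC3-positive receptor vesicles divided by all receptor vesicles. The total gets its own plot, because WD40 loss reduces early vesicle numbers even with the drug. Each variant then becomes (variant − deletion)/(full-length − deletion), with no ranking if the controls fail to separate. Subtle defects may escape me, and I cannot claim that LC3 is lipidated on the receptor's own membrane.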